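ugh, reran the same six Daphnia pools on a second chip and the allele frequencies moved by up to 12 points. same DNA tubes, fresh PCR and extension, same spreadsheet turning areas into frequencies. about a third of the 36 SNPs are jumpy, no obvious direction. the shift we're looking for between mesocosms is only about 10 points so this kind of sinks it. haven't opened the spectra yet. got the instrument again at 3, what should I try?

My best bet is weak signal or poor extension in those dozen assays, making their area ratios noisy. Open the spectra before 3 and compare a few jumpy and steady SNPs on both chips.

- If peaks are small with lots of unextended primer, the reaction is weak. Those assays need fresh reactions, ideally in a smaller plex.
- If whole spectra are weak or show adducts at +22 or +38 Da, suspect spotting or salt. Repeat the resin cleanup, spin down and respot.
- If peaks are strong and clean but the ratios differ, suspect PCR sampling. Check the DNA by fluorometry and try 10 to 20 ng per reaction.
- If an allele has an area but no visible peak, the spreadsheet may be counting baseline noise. Try subtracting each peak's exported area uncertainty, setting negatives to zero, and see whether the chips agree better. This can also erase a real rare allele.

At 3, spot the leftover products from both runs, if you have them, four times each on one chip. Scatter among spots from one well points to spotting or measurement, which averaging spots and collecting more laser shots will reduce. If spots agree but the two preparations differ, you need replicate PCRs.

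For the real comparison, start with four independent PCRs per pool and two spots each, have the spreadsheet reject weak spectra, and drop assays that stay erratic. It probably isn't sunk, because 12 points is your worst case. A single reaction SD of 4 points becomes a standard error of 2 with four replicates, and you already have about 24 steadier SNPs.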